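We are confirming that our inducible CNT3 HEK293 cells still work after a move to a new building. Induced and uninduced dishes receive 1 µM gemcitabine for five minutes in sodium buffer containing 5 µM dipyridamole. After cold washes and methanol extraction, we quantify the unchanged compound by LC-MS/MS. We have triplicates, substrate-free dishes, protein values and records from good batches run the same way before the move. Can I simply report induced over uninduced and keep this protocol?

Yes, keep the dipyridamole and calculate the ratio as usual. That inhibitor becomes a concern when the measured substrate is something cells already contain, such as unlabelled uridine. Blocking both ENT1 and ENT2 can then raise the control enough to shrink the ratio, possibly by trapping the cells' own nucleoside.

Your substrate is gemcitabine. The cells make none, so there is no native pool to retain. Dipyridamole can do its intended job of limiting background entry and reducing escape of the drug that CNT3 brings in.

1. Look over the substrate-free dishes as you normally would for carryover or interfering peaks. They should be negligible.
2. Divide the gemcitabine in each dish by five minutes and by the matching protein amount to obtain pmol/min/mg.
3. Divide the induced mean by the uninduced mean, and show the spread of the triplicates.
4. Judge the ratio against the range of your earlier good batches.

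If it falls within that range, carry on using the cells. The inhibitor choice needs revisiting only if you change the substrate or cell system.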